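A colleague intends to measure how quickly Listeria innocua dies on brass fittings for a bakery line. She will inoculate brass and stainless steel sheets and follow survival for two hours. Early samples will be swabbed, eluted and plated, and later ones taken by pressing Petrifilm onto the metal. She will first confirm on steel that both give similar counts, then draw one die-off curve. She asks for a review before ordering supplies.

The usual approach is to validate recovery on steel and then use whichever sampler is convenient, but agreement on steel does not establish agreement on an antimicrobial metal. With some Pseudomonas aeruginosa and Staphylococcus aureus strains, films and swabs nearly match on steel at high counts, while films on copper typically give several hundred times more. That gap changes too much with time to be corrected by a factor. Whether Listeria on brass does the same needs checking. If it does, switching samplers midway could flatten her curve or even suggest regrowth.

I recommend these changes:

1. Choose one method for the whole curve, including the steel controls. Any second method gets its own complete curve.
2. Spread 100 µL of inoculum on separate 20 cm² areas of brass and steel, with fresh areas for every time and method.
3. Sample both metals at matched times, and calculate log10(steel count/brass count) within each method.
4. Record empty plates as below detection, and name the method beside every result.

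To find out whether the sampler matters here, she should prepare one inoculum that gives dozens of colonies per film and put it on at least three brass areas per method. She also needs similarly countable steel controls. After her usual exposure, she should press films onto one set, swab the other, and immediately plate all the swab liquid on Petrifilm. If the steel counts disagree, her technique needs correcting first.

Agreement on brass would let her use either procedure for that product, inoculum and exposure time. A persistent gap would mean continuing to report them apart, without claiming that either is the true survivor count.

For this project, she should order enough swabs for every time point and reserve the pressed films for a separate series.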